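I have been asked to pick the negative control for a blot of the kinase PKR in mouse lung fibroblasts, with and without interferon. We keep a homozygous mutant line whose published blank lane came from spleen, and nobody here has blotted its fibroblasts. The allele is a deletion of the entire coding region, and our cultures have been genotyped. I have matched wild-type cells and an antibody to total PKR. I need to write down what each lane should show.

My first question is whether a blank in spleen carries over to fibroblasts. I would doubt it if the allele merely weakened a splice site, for instance through a substitution five or six bases into an intron. All the coding exons would survive, and another cell type might splice enough of the message correctly, or skip an exon in frame, to give a band. I would then need a validated deletion beside it before calling it a negative control.

This allele, though, removes the whole coding region from both chromosomes. No change in splicing can restore missing DNA, and interferon has no PKR gene to induce. I can use these cells as planned.

I will load equal amounts of wild-type and mutant lysate, untreated and treated, and probe for PKR and a loading control. I expect a wild-type band that strengthens with interferon, and no PKR in either mutant lane. If something appears at that position in the mutant, I will look for cross-reactivity or sample carryover.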